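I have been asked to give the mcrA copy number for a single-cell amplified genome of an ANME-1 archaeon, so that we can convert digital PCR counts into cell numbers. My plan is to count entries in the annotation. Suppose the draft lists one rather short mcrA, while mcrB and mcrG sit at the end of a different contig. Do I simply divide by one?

I can't yet, because the annotation may be hiding a copy. Several ANME-1 metagenome bins that list only a truncated, integrase-flanked mcrA hold another fragment beside mcrBG, presumably unannotated because it runs off the contig. This draft could be similar. I'll check the short gene for XerC/XerD-type neighbors, search the raw DNA beyond mcrBG in six frames against full-length McrA, and align both pieces to that reference. Shared positions with different neighbors would suggest an operon copy plus a truncated one. I'll hold the conversion until that search is done.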